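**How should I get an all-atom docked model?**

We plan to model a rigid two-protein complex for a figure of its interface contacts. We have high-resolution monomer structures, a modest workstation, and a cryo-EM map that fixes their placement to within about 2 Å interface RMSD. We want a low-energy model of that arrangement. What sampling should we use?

**Best answer**

You would be trusting a low energy from a limited search, which sometimes goes wrong. Short trajectories explore only their own neighbourhood, so distant minima stay unseen. When people test an energy function against random-start decoys, this can conceal false funnels deeper than the native one.

For that to hurt, the basin you need has to lie out of reach. Refinement draws poses into a funnel from about 3–4 Å, and your map puts you within 2 Å of the only one you want. Use ordinary local refinement. Start from the fitted monomers, run about 1,000 trajectories, and choose a low-energy model from the cluster at that placement.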